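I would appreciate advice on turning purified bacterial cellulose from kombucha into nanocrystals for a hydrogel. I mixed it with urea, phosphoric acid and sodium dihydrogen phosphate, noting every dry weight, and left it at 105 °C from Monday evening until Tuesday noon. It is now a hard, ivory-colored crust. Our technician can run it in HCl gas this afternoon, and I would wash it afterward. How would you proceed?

Postpone the gas until about Thursday. Your crust probably still holds much of its urea, and incompletely cured cellulose goes irreversibly black within moments in room-temperature HCl, however dry and pale it looks.

Return it to a ventilated 105 °C oven and weigh it twice daily. Wait until urea and its labile products have finished decomposing, when the weight nearly plateaus slightly above your total dry ingredients minus the urea. Allow two to three days overall. That estimate comes from cotton, so expose a fragment first and keep curing if it blackens.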